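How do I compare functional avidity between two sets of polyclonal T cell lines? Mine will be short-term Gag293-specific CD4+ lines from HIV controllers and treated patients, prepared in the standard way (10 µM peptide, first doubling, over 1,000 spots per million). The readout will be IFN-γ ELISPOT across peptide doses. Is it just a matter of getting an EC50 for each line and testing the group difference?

You need a second number, because those EC50s will look similar while the curves differ at the bottom. Most controller lines still respond at 50 nM or below, and treated-patient lines seldom do.

Dilute from 4 µM to roughly 10 pM, going further if anything is still positive in the last well. Set up several peptide-free wells per line and check that the groups have comparable backgrounds. Then compare the lowest dose giving at least double the background, along with EC50.

Before calling a lower endpoint higher avidity, remember that controller lines also make more spots, and big responses stay detectable longer. Subtract background, set each line's top response to 100%, and compare all the curves by group.

Why would curves share a midpoint but have different tails? Most likely, a few high-avidity cells keep firing when peptide is scarce, while the less sensitive majority determines the EC50.

So report the tail with EC50 if the gap is still there after scaling. If it disappears, stick with EC50 and describe response size on its own.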